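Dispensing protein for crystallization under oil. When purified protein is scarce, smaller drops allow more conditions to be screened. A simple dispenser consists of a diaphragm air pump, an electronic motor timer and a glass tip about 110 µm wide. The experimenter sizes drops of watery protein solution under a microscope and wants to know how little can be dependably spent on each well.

The smallest dependable drops generally come from the strongest, briefest push. Reduced pressure demands longer pulses and roughly doubles the minimum, probably because the starting pump is slow to exceed the tip's capillary pressure.

Operate the unrestricted needle at maximum pressure, beginning with 10 ms. Decrease the duration in 1–2 ms steps, calculate replicate volumes from diameters as πd³/6, and retain the shortest pulse that ejects consistently. Volumes around 25 nL are a provisional expectation from sparse evidence. Measure each solution separately, since viscous liquids have higher minimums.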